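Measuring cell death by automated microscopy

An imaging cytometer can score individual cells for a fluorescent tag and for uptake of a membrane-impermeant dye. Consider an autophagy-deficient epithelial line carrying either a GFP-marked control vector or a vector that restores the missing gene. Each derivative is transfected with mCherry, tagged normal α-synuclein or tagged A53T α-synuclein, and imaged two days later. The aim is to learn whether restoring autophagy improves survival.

Include wells given reagent without DNA. Within each derivative, divide every construct's viable fraction, including mCherry's, by that of these wells, scored without requiring red fluorescence.

Cells with poor protein clearance may die from expressing even mCherry or normal α-synuclein. Dividing by either would cancel that death, concealing the defect and its correction. Use mCherry as the reference only if it scores near one in both derivatives. Otherwise, report all three reagent-normalised values. Evidence for such control toxicity is limited, so let these wells establish its size.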